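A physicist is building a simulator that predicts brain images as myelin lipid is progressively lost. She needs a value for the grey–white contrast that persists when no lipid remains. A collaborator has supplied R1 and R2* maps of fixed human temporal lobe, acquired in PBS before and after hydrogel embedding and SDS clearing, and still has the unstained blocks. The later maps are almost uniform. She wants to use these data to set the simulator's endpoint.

Most people would set the endpoint to the cleared contrast, which is nearly zero. However, relaxation depends on concentration, and cleared blocks remain swollen in PBS.

Suppose the surviving material adds a rate A at the original volume. Expansion by a volume factor v gives

R = R(medium) + A/v.

If both tissues expand equally, subtraction gives

C = [A(white) − A(grey)]/v.

Since v can approach 3, a true residual of 30% could appear as 10%. The simulator would then exaggerate the effect of losing lipid.

The remedy is to measure near v = 1. Have the blocks equilibrated in 47.5% thiodiethanol (TDE) to stable rates and volumes, confirm their original size, and rescan with a vial of medium. Run the simulator with C(after)/C(baseline) from each medium, separately for each rate.

Rearranging also gives A = v[R − R(medium)] for each tissue. Matching white-minus-grey differences in A across media would support this unvalidated model, while a mismatch would implicate the solvent or the model.

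Both endpoints remain tentative. Recovery is sparsely documented, TDE affects signal and relaxation, and adjacent tissue needs checking for iron loss and remaining lipid.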